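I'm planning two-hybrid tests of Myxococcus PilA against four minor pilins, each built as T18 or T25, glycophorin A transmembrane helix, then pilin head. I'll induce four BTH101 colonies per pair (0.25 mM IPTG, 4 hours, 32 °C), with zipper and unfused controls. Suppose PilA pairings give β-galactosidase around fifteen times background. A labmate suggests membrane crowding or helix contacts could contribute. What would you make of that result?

If these interactions later proved false despite good controls, the place to look would be the part those controls lack, your membrane anchor. The zipper shows that the cyclase can be reconstituted, and the unfused fragments give the background for soluble proteins. Neither tests two fragments carrying glycophorin A helices.

That helix is a strong homodimer, pairing through its GxxxG motif in the E. coli inner membrane, and is a standard positive control for transmembrane association. Unless yours is a disrupted variant, every T18 and T25 pair has a built-in way to associate, which could readily produce fifteen times background. Crowding after induction may add some signal, but is probably the smaller contribution. Even differences between minor pilins could reflect expression or steric effects on helix pairing.

I would expect positives whether or not the heads bind, so I wouldn't count this result as evidence of PilA binding. Test the two anchor-only fusions together, and each pilin against an anchored, unrelated periplasmic domain at comparable expression. They will probably be strongly positive too. Then rebuild with a dimerisation-defective anchor, such as G83I, or a monomeric helix, and accept only pairings that clearly exceed their matched membrane-anchored negatives.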